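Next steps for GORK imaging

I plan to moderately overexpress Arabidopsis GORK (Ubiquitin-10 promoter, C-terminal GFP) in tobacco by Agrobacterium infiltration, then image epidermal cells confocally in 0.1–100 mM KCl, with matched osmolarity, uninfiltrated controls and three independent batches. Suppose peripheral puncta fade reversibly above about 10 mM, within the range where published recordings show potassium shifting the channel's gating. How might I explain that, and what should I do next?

The telling detail is that the puncta fade over the concentrations that shift gating. GORK senses external potassium, opening at more positive voltages as the concentration rises, so clustering may be coupled to the same conformational change.

That comparison assumes that the GFP fusion behaves like the untagged channel. Could the tag have spoiled it? It sits at the end of a long cytosolic tail, well away from the pore and the external face where potassium is sensed, and plant channels of this family generally tolerate such fusions. A badly folded fusion would tend to stay in the endoplasmic reticulum or form persistent aggregates. For the tag to mislead you, it would have to create a reversible response that happens to fall in the native channel's range. That is unlikely enough that I would proceed with this construct.

My working explanation would be that potassium binding, or the accompanying depolarisation, loosens GORK clusters and lets the channels spread through the membrane. Matched osmolarity excludes a simple osmotic response, and recovery argues against bleaching or degradation.

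First, establish where the signal goes. Follow the same cells through low, high and low potassium, measuring punctum intensity, diffuse peripheral signal and internal fluorescence alongside a plasma membrane marker. Conserved peripheral fluorescence would indicate dispersal, whereas a loss with new internal vesicles would indicate endocytosis. Photobleaching recovery will show whether mobility rises.

Next, fit a concentration curve using 0.1, 1, 3, 10, 30 and 100 mM KCl, with batch as the replicate, and compare NaCl and potassium gluconate for ion specificity.

Then test the link to gating with mutants whose potassium sensitivity is shifted. If the clustering curve moves with the gating curve, the two are probably coupled. Finally, take the experiment into guard cells of an Arabidopsis gork mutant expressing the fusion from its own promoter.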